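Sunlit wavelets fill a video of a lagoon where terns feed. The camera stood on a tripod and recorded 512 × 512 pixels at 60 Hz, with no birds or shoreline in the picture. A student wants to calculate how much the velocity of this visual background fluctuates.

Waves continually generate similar crests that deform between frames. A patch containing few crests therefore has several plausible successors, so Kanade-Lucas-Tomasi tracking can jump falsely even at its default 31-pixel width. Shrinking the patch removes distinguishing information. It follows that you should pool many crests, using about 129 × 129 pixels, and keep the search close with one pyramid level. Since deforming crests also retrace imperfectly, relax the forward-backward threshold to 8 pixels or risk losing most trajectories. These amounts are only roughly tuned, so watch the tracks over the video.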